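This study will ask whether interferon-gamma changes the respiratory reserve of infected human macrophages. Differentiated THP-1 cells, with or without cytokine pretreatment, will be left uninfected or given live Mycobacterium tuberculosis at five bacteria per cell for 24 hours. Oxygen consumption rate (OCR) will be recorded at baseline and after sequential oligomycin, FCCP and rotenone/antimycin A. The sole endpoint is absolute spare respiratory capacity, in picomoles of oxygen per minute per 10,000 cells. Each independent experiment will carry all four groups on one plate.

The analysis will use the standard injection sequence and the standard calculation. In human macrophages infected this heavily with live M. tuberculosis, FCCP drives up the later rotenone/antimycin A reading. That matters when the reading is subtracted to obtain basal respiration or proton leak, which then fall below zero and have to be calculated with a background from wells spared FCCP.

Our endpoint does not depend on that reading. Spare capacity is maximal respiration minus basal respiration, and the same background, B, is subtracted in both terms:

(FCCP peak − B) − (baseline − B) = FCCP peak − baseline.

However high the final rate climbs, it cancels out of this absolute difference. The analysis will proceed as follows.

1. Apply the instrument's usual correction from cell-free wells, and exclude wells with a failed injection or a detached cell layer. A final rate above baseline will not be grounds for exclusion.
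2. For each well, take the last measurement before oligomycin as baseline.
3. Take the highest measurement between the FCCP and rotenone/antimycin A injections as the peak.
4. Subtract baseline from peak, and scale the difference to 10,000 cells using that well's cell count.
5. Average the replicate wells for each group within a plate, so that the independent experiment is the unit of analysis.
6. Fit a model with infection, interferon-gamma and their interaction, treating experiment as a block. Report the cytokine effect in infected and uninfected cells, each with its 95% confidence interval.

A separate set of background wells would change none of these numbers. All sample wells will therefore receive FCCP, and spare capacity will be reported as peak minus baseline.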